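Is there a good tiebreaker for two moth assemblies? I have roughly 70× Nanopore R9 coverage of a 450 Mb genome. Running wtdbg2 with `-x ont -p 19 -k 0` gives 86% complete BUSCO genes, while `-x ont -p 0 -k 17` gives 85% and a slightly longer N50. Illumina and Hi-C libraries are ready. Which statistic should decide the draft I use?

You may do better by using both. Homopolymer-compressed and ordinary k-mers can produce assemblies that miss different genes and break at different places, so those similar percentages need not describe the same genes.

Open the full BUSCO tables, produced with identical settings, and count the identifiers complete only in the 85% run. Divide by the number of genes searched to get a rough ceiling on the completeness you could gain. Also align the drafts and look for contigs that cross each other's breaks. If the weaker run adds neither genes nor joins, drop it.

Otherwise, run quickmerge with the 86% draft as query, `-ml 10000`, and `-l` near the other draft's N50. Not every gene will transfer. Compare all three at the same polishing stage, and accept the merge if completeness and contiguity rise while duplication and size stay reasonable. N50 cannot decide alone, because false joins raise it too. Evidence for this approach is narrow, so rely on that comparison. Then polish, purge haplotigs and scaffold.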